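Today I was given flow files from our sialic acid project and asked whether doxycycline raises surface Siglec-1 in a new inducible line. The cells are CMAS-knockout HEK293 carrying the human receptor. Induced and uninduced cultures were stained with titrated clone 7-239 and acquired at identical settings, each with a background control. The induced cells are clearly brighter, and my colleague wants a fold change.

Could this be a change in access? That worry applies when a cell's own sialic acids mask Siglec-1: stripping them brightens 7-239 without adding receptor, making 7D2 the better abundance probe. But these cells lack CMAS, so they cannot make the activated donor needed to sialylate their glycans. Neither culture has a mask to lose.

The ordinary reading therefore holds, and I need no second clone. I'll subtract each background, divide the induced median by the uninduced median, and report the result as the fold increase in surface Siglec-1.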